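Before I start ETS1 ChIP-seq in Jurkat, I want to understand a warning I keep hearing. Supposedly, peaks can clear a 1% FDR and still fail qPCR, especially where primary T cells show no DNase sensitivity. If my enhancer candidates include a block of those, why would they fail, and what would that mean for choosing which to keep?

ETS1 prefers open chromatin, so my best guess is that most are false calls the FDR doesn't catch. I should expect about a quarter of my peaks there, nearly all distal and mostly failing. But they could simply be my weakest signals, whether noise or faint binding, and removable by score alone. To choose a remedy, I'll run qPCR on fresh ChIPs at equally scoring distal sites on and off the DNase map. If stronger peaks pass in both groups, I'll tighten the cutoff. If only on-map peaks pass, I'll keep just that group.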